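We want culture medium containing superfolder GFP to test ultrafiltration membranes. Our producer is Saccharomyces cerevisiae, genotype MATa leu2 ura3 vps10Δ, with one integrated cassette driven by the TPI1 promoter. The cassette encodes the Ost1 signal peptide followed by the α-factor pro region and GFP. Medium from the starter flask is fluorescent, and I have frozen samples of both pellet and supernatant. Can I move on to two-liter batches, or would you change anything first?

Go ahead with the strain you have. I would question that leader in wild-type S. cerevisiae, where it secretes less superfolder GFP than Ost1 joined directly to the protein. The pro region's chief service to this GFP is getting it into the endoplasmic reticulum behind a posttranslational signal. Ost1 already delivers it during translation, and the combined leader suffers heavier diversion to the vacuole by the receptor Vps10. Your genotype includes vps10Δ, so that route is gone, along with the main reason to reclone.

1. Immunoblot your frozen pellet and supernatant, loading equal culture equivalents.
2. Check that the secreted band matches mature GFP, since a larger product can mean that the pro region is still attached.
3. Grow the large batches as usual, and repeat the blot on the first harvest.

Equal yield from the two leaders without Vps10 is an assumption, and findings differ between laboratories, so let your blot confirm that you have enough. If you later change proteins, test Ost1 alone, your hybrid and the complete α-factor leader for both amount and cleavage.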